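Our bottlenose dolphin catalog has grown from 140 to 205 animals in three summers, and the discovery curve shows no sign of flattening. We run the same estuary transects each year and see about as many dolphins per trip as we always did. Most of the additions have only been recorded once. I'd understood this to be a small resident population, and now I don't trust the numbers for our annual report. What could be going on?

My best bet is that the catalog is accumulating duplicates. Poor photographs, faintly marked fins, new nicks and unlinked left and right sides all turn known dolphins into "new" ones that are never seen again.

The other strong possibility is real visitors passing through a resident core. That also gives steady counts per trip and a climbing discovery curve. Calves acquiring their first marks will contribute a few additions, but they should be resighted.

To separate these, have someone grade the 65 additions for photo quality and distinctiveness, mixed blind with some established animals. Redraw the curve using only good photographs of well-marked fins. If it flattens, weak entries were the main problem. Then rematch the additions, starting with regulars that vanished when they appeared, using scars as well as notches. Merge duplicates and hold doubtful entries in a provisional file.

If the additions survive, check their companions. Visitors tend to appear together, near the estuary mouth or in brief pulses, whereas duplicates turn up scattered among familiar animals. Neighboring catalogs may settle it.

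For the report, give animals seen in multiple years separately from those seen once, and label 205 as a provisional cumulative catalog total. For abundance, use mark-recapture on the filtered data, allowing for transients and unmarked animals. Your resident population may well be unchanged.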